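Dear colleague,

You might suppose that a fluorescent lactate sensor has nothing to report once a fly's brain is fixed. In fact, resting differences between genotypes persist after a short spell in cold paraformaldehyde, possibly because the sensor is held in its last shape.

Pharmacologists meet something similar when they firm rat eyes in formalin before dissection. Pigmented eyes keep much of their drug, though nobody has established why, while albino eyes keep less. In both fields, insisting on untouched material sacrifices a useful measurement. Now to your plan.

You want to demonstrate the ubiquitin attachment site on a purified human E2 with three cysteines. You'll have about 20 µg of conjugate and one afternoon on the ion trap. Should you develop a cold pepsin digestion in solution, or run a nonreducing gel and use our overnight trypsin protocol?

The first option buys protection before you know that you need it. Strong signals can often afford considerable losses. Our protocol is your fixative, and diglycine on cysteine is your lingering sensor reading or drug, though the chemistry differs. You risk weeks of needless method development.

Use the gel. When conjugate is this plentiful, thioester and serine ester remnants can both be identified, even after boiling. Process your charged E2 beside its active-site serine mutant and no-ATP reactions, without DTT or iodoacetamide, and look for 114.0429 Da on cysteine, serine, threonine and lysine. When you move to scarce samples, losses to heat and alkali will matter more. Denature those in SDS at room temperature, and consider a brief pH 5 digestion if a site is missing.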